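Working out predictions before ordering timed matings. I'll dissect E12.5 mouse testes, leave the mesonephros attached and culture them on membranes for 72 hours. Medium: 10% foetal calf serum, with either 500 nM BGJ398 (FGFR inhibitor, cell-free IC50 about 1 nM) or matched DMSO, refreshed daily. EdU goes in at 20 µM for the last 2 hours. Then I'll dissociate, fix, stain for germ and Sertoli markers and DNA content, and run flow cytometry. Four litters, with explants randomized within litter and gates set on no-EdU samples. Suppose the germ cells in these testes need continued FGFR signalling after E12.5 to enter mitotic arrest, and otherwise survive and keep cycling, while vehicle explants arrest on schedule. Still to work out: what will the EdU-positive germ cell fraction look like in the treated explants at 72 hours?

Let's start with what EdU reports: DNA synthesis during the last two hours, at roughly the equivalent of E15.5. Vehicle germ cells should be arrested by then. If FGFR signalling were dispensable, treated germ cells would be almost unlabelled too.

Could too little drug give us that same negative? Serum binding, ATP competition and tissue penetration all erode the 500-fold margin over the cell-free IC50. But cellular potency is typically in the low to tens of nanomolar, the explant is tiny, and we replenish a permeable compound daily. It should equilibrate within hours, ahead of most arrest, so substantial residual signalling is unlikely. Reduced Sertoli EdU would be supporting evidence of activity.

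Could something else supply a positive? Dividing Sertoli cells are separated by our markers and singlet gating. Premeiotic replication also incorporates EdU, but we have stipulated continued cycling, and the testes are already committed by E12.5.

We should therefore see a clearly raised EdU-positive germ cell fraction, roughly 20 to 40% against a few percent or less in vehicle, with S and G2/M cells in the DNA profile. It won't approach 100%, because a short pulse labels only the cells passing through S phase.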